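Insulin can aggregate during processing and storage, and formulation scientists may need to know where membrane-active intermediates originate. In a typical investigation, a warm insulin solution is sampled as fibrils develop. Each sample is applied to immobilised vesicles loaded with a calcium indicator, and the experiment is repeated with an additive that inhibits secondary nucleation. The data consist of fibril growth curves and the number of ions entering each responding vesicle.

Subtracting the treated signal from the untreated signal does not reliably measure secondary products, because an additive may also neutralise existing oligomers. The most sensitive population can then be primary, while the true secondary product is only partly reduced. Suspect this whenever activity falls further than the kinetic effect predicts. Complete loss is especially suspicious, because blocking fibril surfaces should spare primary production.

Begin by sampling several insulin concentrations from early lag to plateau. Compare reactions at their own half-times so that a delay is not mistaken for a loss.

Next, separate the populations. Take normalised histograms A and B where each dominates, and fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are event counts. Examine the residuals, and verify that the shapes persist on dilution until only 10–20% of vesicles respond.

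Three tests then carry the assignment. The first is timing, since secondary products rise as fibrils grow and a substantial earlier rise suggests primary formation. Fit all concentrations together with dO/dt = k₁m^p + k₂m^q·M − k₃O. Here O is one population's abundance, the k values are rate constants, and p and q are reaction orders. Constrain free monomer m and fibril mass M with the fibril curves. A secondary-dominated model will underpredict a primary product at early times.

The second test is seeding with about 2% fibrils. Provided the lag largely disappears, primary nucleation has been bypassed and secondary products should dominate. The third uses a chemically unrelated secondary-nucleation inhibitor, which should reduce secondary products and spare primary ones.

Finish by mixing the original additive with preformed aggregates containing both populations and counting each. Loss here indicates neutralisation, without proving binding or disassembly.

Assign origins only when the tests agree. A mainly primary population probably contributes little to fibrils that arise mainly by secondary nucleation. This reasoning rests on recombinant Aβ42 and synthetic vesicles, so it must be retested for insulin. Inactive oligomers remain invisible, and minor routes remain possible.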